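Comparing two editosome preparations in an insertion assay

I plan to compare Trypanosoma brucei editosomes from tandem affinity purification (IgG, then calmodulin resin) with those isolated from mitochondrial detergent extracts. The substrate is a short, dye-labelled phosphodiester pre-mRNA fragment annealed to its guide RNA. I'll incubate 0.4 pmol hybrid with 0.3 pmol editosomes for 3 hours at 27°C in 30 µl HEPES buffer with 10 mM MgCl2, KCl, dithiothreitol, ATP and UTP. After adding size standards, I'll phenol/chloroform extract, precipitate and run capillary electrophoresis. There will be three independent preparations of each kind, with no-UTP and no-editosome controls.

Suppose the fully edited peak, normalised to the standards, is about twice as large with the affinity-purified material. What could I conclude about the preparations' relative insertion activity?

I'm following the labelled RNA from the moment it meets the enzyme. It can remain unreacted, stall as an intermediate, become fully edited, or be degraded. Losses during extraction and injection worry me little, because the standards largely share them. However, the standards arrive after incubation, so they cannot correct for anything destroyed during it.

Could degradation produce a twofold gap? Short, unprotected RNA spends three hours with magnesium, and material from mitochondrial extracts is likely to carry more nuclease than material purified over two affinity columns. An extra loss of only about 0.4% per minute would halve the surviving RNA. Both substrate and product are vulnerable, and tiny labelled fragments may stay in the ethanol supernatant, leaving a deceptively clean trace. Expressing product as a fraction of surviving signal helps only if all species decay alike.

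I could therefore conclude that the affinity-purified material yields twice as much surviving product, but not that it has twice the insertion activity. Lower nuclease contamination could plausibly explain the whole difference. I would compare total standard-normalised fluorescence in the no-UTP and no-editosome controls, and incubate labelled, fully edited duplex with each preparation. If losses differ, I would protect the RNA with phosphorothioates away from the editing site, then compare early, linear rates.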